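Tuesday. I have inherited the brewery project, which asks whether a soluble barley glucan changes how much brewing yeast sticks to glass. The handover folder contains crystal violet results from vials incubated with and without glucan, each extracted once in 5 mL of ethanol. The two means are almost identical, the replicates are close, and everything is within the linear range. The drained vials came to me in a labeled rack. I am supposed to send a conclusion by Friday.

What do these numbers actually measure? They tell me how much dye came off. To treat that as dye bound, I must assume that both deposits release the same proportion, yet glucan might make a denser layer that holds on to more. Every replicate would share that error, so their agreement is no reassurance.

The rack is therefore my first job. I will look at the vials against white card, then give every one 5 mL of 10% (v/v) acetic acid for an hour, even the controls and the colorless ones. I will read at 570 nm against the acid and repeat for the whole rack if stain remains.

I cannot simply add absorbances from different solvents, so I need standards in each. For each fraction, mass equals blank-corrected absorbance times dilution factor times volume, divided by the standard slope. Ethanol mass over total mass gives recovery.

I do not know whether yeast with glucan behaves this way. If recovery is equal or nearly complete, the original comparison stands. Until then, I can only say that ethanol-extractable dye did not detectably differ.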